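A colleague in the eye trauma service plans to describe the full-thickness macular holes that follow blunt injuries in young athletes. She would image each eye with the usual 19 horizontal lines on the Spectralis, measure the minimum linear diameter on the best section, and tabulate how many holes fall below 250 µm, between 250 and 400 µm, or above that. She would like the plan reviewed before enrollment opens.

The plan needs one more scan per eye. In primary macular holes, this raster yields diameters averaging about 50 µm less than radial scans do, and about a fifth of holes change category as a result. Horizontal lines probably miss the long axis or the center of the opening. The shortfall has not been established for traumatic holes, but a radial scan costs little while the patient is already seated.

She should position a 24-section radial pattern over the hole manually and retake it if it is off center. After finding the section with the widest opening, she should measure the shortest distance across that opening, parallel to the pigment epithelium and away from any operculum. The raster measurement should go in its own column, with both columns labeled by scan mode. She should not borrow the 50 µm figure as a correction.

I recommend opening enrollment with both scans, building the size table from the radial values, and reserving the horizontal values for comparison with earlier series measured that way.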